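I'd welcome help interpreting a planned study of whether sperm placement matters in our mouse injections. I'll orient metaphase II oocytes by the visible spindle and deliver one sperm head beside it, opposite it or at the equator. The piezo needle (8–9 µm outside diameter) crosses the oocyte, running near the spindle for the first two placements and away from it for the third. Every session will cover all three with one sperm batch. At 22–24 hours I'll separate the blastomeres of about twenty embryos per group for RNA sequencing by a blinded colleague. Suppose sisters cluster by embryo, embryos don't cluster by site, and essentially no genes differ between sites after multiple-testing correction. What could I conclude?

You could conclude that, under your injection conditions, sperm placement has no detectable effect on the transcriptome at the two-cell stage, and that embryo identity accounts for more of the variation than fertilization site does.

The clustering of sisters is useful evidence, because it suggests that the sequencing resolves differences between individual embryos. About twenty embryos per group should give a reasonable chance of detecting a substantial, consistent shift, with the embryo treated as the unit of replication. Covering all three placements in each session with one sperm batch keeps day and sperm effects from tracking site, and blinding protects the downstream work.

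One might wonder whether passing the needle near the spindle injures the maternal chromosomes and provokes a damage response. That would tend to separate the two groups with a near-spindle path from the equatorial group, creating an apparent site effect, and your supposed result contains no such difference to explain. To hide a real effect, the injury would have to cancel it almost gene for gene, or be severe and erratic enough to swamp it, which should be evident as failed cleavage or outlying embryos in those groups. Moreover, the beside and opposite placements share a near-spindle path, so your most extreme positional comparison is already approximately matched for it. The needle path therefore doesn't alter the interpretation.

At 22–24 hours, zygotic transcription is under way, although maternal transcripts are still abundant, and your conclusion applies to RNA levels at that stage. Report the fold changes with confidence intervals so that readers can see how small any remaining effect is likely to be. You could reasonably write that embryos fertilized beside, opposite or equatorial to the spindle had indistinguishable two-cell expression profiles.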